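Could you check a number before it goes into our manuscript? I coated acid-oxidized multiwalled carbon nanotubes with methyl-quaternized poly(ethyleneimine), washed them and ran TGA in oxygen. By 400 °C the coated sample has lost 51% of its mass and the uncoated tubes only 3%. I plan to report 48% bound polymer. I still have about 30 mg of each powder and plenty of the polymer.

Measure the loading by nitrogen elemental analysis before reporting it. Submit washed, dried coated tubes, uncoated tubes and the same quaternized polymer, then use their nitrogen mass percentages:

Polymer wt% = 100 × (N_coated − N_tubes)/(N_polymer − N_tubes).

In oxygen, coated tubes appear to burn with their coating at temperatures that bare tubes withstand. Your blank cannot subtract that carbon, so 48% could be two to three times too high. Early burning is inferred from limited evidence, so compare both figures for your batch, and present TGA only as evidence of coating.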